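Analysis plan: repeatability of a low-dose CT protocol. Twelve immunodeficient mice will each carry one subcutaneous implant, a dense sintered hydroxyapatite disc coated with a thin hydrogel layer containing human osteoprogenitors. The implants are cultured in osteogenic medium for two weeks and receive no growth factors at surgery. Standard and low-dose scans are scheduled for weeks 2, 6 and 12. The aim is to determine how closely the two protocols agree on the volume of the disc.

Schedule. Early endpoints are needed when the target is mineral laid down in a cultured hydrogel and implanted under the skin without an osteoinductive factor, because that mineral can resorb after about five weeks. Here the target is dense sintered hydroxyapatite, which resorbs very slowly and remains visible whatever happens to the cell layer. All three sessions will therefore proceed as scheduled, without BMP-2.

Measurement. Each session will include two scans per protocol, with the animal repositioned between them, and a calibration phantom. An analyst unaware of the protocol assignments will segment the discs at one prespecified threshold suited to the ceramic.

Analysis. For each disc and session, we will subtract the mean standard volume from the mean low-dose volume. We will report the average difference and 95% limits of agreement, accounting for repeated measurements within mice. Duplicate scans will provide the repeatability estimate for each protocol.

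Interpretation. Explants will be examined at week 12. A persistent CT signal will be attributed to the ceramic, and any claim of new bone will require histology.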